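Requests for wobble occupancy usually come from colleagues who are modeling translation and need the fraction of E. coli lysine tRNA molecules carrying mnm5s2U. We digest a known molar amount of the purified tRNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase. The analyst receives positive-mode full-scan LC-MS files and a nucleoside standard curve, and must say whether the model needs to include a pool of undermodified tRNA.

These digests can contain mnm5s2U as free nucleoside, dinucleotide and an unidentified +154 Da product.

1. Extract m/z 304.096, 610.121 and 458.1 (±0.2) throughout the run, because overlooked product mimics undermodification despite little dinucleotide and good spike recovery.
2. Check isotopes, base fragments and an enzyme-only blank, since evidence for the product is limited.
3. Divide each area by its own response factor, sum, and divide by moles of tRNA, because every form represents modified molecules.
4. If substantial forms lack calibration, report free-nucleoside occupancy as a minimum, which cannot establish an undermodified pool.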